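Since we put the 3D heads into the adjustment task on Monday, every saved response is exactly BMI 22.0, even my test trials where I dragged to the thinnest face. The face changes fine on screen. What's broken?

Most likely the task is saving a default, because the slider now drives the 3D head while the logger still reads the old 2D variable. I'd bet 22.0 is your starting value or midpoint.

Drag to each extreme and print the slider value, morph weight and BMI on confirmation. If all three change, point the logger at that BMI and make sure it saves before the trial resets. If BMI stays at 22.0, it is either calculated only at trial start or converted from the wrong variable, so recalculate it from the live morph weight on confirmation.

Pause testing until both extremes save correctly. Responses since Monday are recoverable if raw slider positions or morph weights were logged anywhere. Otherwise, those sessions need rerunning.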